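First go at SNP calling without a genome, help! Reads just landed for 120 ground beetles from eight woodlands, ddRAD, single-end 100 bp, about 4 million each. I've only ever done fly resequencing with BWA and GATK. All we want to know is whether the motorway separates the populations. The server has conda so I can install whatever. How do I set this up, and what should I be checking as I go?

I'd use Stacks 2, which builds loci directly from the reads, and 4 million per beetle should be plenty. Install stacks, fastqc, multiqc and vcftools from bioconda.

- Run FastQC, then process_radtags with both enzymes and -c -q -r, adding barcodes if the reads are still pooled. Filter out adapter reads and keep one read length. Identical opening bases are just the cut site.
- Make a tab-separated population map of beetle and woodland.
- Tune denovo_map.pl on about 16 beetles from across the sites. Keep m at 3, try M from 1 to 6 with n equal to M, and choose where the number of polymorphic loci found in 80% of samples levels off, often at 2 to 4.
- Run everyone, aiming for depth above 20x. Drop beetles below about 10x or missing over half their loci.
- Run populations with -r 0.8 -p 7 --min-mac 3 --max-obs-het 0.7 --write-single-snp --vcf --fstats. The heterozygosity cap removes likely collapsed paralogues. Also remove unusually deep loci and one of each pair of close relatives. A few thousand SNPs is usually enough.

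Unlike with your flies, don't mark duplicates, because all reads at a locus start at the same place.

Start the analysis with a PCA in adegenet, coloured by woodland, motorway side, library and missingness to catch batch effects. Extreme outliers may be misidentified species. Then plot pairwise FST against distance, marking same-side and cross-motorway pairs. A barrier should make crossing pairs more different at a given distance, which you can test with an MLPE mixed model that allows for pairs sharing a woodland. Motorways are young and large populations drift slowly, so finding no difference doesn't prove that beetles cross.

If shared loci stay scarce despite good depth and tuning, rerun your test beetles with half the reads. Getting more shared loci suggests the merging step, cstacks, is losing deep ones, though this may not affect current versions. In that case, try merging with ustacks -m 1 on the pooled, sample-labelled consensus sequences. Filter by sample presence, collapse tags at least 98% identical so alleles align together, and use those as your reference.

ipyrad is a good alternative if trimming leaves variable read lengths. Check NCBI too, since a very close relative's genome would let you use BWA and ref_map.pl.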